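When DNA templates are prepared by PCR followed by lesion bypass with Dpo4 and Vent (exo-), adding Exonuclease I straight to the finished reaction can yield primer dimers if excess primers and dNTPs remain. This observation rests on bench experience rather than a controlled comparison. It is unsafe to assume that the exonuclease will destroy leftover primers before thermophilic polymerases can act at 37 °C. Exonuclease I digests only single-stranded DNA, so it will not remove duplex dimers.

Check the PCR for residual primers by PAGE, then column-purify it and carry out bypass for 1 h at 55 °C. When the PCR has depleted the primers to undetectable levels, adding the exonuclease directly after bypass gives usable templates. When primers remain, run another silica column cleanup immediately after bypass to remove the polymerases and dNTPs, and return the DNA to an exonuclease-compatible buffer containing magnesium. This is a workable remedy that costs one column step and probably some DNA.

For either route, add 0.5 µl of heat-labile Exonuclease I per 100 µl and incubate for 4 min at 37 °C. Hold on ice while the block heats to 80 °C, then inactivate for 1 min. Column-purify, elute in 50 µl of 10 mM Tris-HCl, pH 8.0, and inspect the template by native and denaturing PAGE.

Short matches between primers are more stable at lower temperatures, and a likely explanation for the dimers is that Dpo4 stays active at 37 °C and extends these pairs. Vent could also contribute, but the cleanup applies whichever enzyme is responsible, because it removes both along with the nucleotides they need.

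If your system differs or dimers persist, run the PCR product, the finished bypass reaction, and aliquots digested with and without prior cleanup on PAGE with a sensitive stain. Dimers that appear only with direct digestion call for the cleanup, two clean digests mean you can skip it, and dimers present before digestion call for fixing the earlier step or gel purification.

Direct addition works with primer-depleted Q5 or Q5U PCRs (typically 0.25 µM of each primer for 30 cycles), bypass mixes containing 2-amino-dATP and 5-propynyl-dCTP, and NEB Thermolabile Exonuclease I. No primer threshold for dimer formation is known. Standard dNTPs, either polymerase alone and extra exonuclease are untested, so do not count on them to prevent dimers.

By default, remove the polymerases and dNTPs before digestion, and reserve direct addition for preparations whose primers are already undetectable after PCR.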